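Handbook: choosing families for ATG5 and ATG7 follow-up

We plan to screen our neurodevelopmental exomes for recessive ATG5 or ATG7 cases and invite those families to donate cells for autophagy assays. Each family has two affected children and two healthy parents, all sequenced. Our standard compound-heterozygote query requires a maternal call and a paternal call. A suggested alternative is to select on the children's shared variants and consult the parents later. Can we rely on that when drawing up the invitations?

1. Replace the standard query, because it loses a true case whenever a carrier parent's allele goes uncalled.
2. Select families whose affected children share at least two heterozygous variants in either gene (frequency below 0.01, splice regions included). This reliably prevents that loss, however rare or common it proves in these genes, because parental calls play no part.
3. Assign origin next. Inspect both parents' reads wherever neither has a call, since reads sometimes show the omitted allele.
4. Sanger-sequence the family to settle inheritance, and invite those with one variant confirmed from each parent.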